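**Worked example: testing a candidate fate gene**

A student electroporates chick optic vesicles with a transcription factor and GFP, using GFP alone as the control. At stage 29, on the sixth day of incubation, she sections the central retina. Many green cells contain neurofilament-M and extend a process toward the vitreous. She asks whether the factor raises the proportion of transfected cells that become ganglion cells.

These features also describe migrating amacrine and horizontal precursors. Indeed, even future photoreceptors and bipolar cells make neurofilament-M temporarily, so scoring it overstates ganglion fate. Substituting RA4 repeats the error.

She should instead stain for Islet1, Prox1 and choline acetyltransferase (ChAT), then calculate the following for each embryo:

Estimated ganglion fraction = GFP-positive cells with Islet1 but without Prox1 or ChAT ÷ all GFP-positive cells.

Both exclusions are needed at this age, because Islet1 also occurs in some horizontal cells, which have Prox1, and in cholinergic amacrine cells, which lack it.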